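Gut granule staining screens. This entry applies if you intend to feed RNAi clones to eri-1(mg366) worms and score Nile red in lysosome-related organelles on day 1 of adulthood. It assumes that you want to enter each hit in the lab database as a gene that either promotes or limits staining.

Confirm each hit's direction in wild type before entering it.

1. Retest in N2 with four biological replicates, because some hits reverse there, although many only weaken.
2. Compare log fold changes from each strain's own vector control, so that baseline brightness cannot mislead you.
3. Repeat sign changes with both strains together, stage-matched and on identical cultures, to exclude run effects.
4. Check for arrest and gut damage, which can distort staining.
5. Enter both directions for reversals that persist in healthy worms. Neither is decisive alone, so assign the role by mutant or rescue.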